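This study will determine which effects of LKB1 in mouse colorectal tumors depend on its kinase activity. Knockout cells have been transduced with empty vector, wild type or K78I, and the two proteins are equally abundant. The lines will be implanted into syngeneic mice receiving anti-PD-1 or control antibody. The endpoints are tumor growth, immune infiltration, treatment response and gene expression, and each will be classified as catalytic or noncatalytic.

Add an expression-matched D194A arm as the inactive control, and analyze K78I as partially active. K78I retains approximately 10% activity, so it can fail to limit growth yet restore transcription and treatment response, falsely suggesting scaffolding. Verify both alleles by substrate phosphorylation. For each endpoint, calculate (mutant − vector)/(wild type − vector), using log values for expression. Rescue by K78I alone will suggest a low activity requirement, by neither mutant a higher requirement, and by both kinase independence. D194A should resemble knockout transcriptionally, but its treatment response is less established and must be measured.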